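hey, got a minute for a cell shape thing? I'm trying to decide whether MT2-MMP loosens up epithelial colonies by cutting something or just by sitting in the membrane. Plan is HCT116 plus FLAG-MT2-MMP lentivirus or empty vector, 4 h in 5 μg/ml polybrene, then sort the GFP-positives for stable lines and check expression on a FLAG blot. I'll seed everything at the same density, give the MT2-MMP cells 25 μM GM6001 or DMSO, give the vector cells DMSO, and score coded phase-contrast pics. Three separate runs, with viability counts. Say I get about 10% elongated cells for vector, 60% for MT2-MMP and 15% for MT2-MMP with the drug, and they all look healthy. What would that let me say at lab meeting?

Sure, let's follow the effect from virus to percentage. Both lines go through polybrene and sorting, so those can't readily explain the gap. Sorting leaves untransduced cells behind, and the FLAG blot confirms that the protein is made. Some stays inside the cell and some reaches the surface, where it could cut substrates or just bind partners. We then split that same line between drug and DMSO, so both arms start with identical cells.

GM6001 binds the catalytic zinc, and we expect it to leave the protein in place. If anything, inhibiting membrane-type MMPs tends to preserve them by reducing self-cleavage. But the drug also reaches other MMPs and ADAMs, so could we be blocking the wrong enzyme? To mislead us, MT2-MMP would have to act without cutting, through another metalloproteinase whose inhibition removes about 90% of the added effect, since we fall from 50 points above vector to 5. That's possible, but vector cells have the same native enzymes and stay compact. The simpler explanation is that the protease we added is doing the cutting.

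Finally, cells become counts. Elongated cells could die, detach or round up under the drug and drop out of our score. Going from 60% to 15% by loss alone would mean losing about half the culture, which the viability counts would reveal. General rounding from toxicity also fits poorly with healthy-looking colonies.

So at lab meeting we can say that MT2-MMP expression drives an elongated shape in HCT116, and that nearly all of the effect needs metalloproteinase activity. That favours cutting, and argues against mere presence in the membrane being enough. MT2-MMP's own active site is the likeliest source, and an equally expressed catalytically dead mutant would be the follow-up to pin that down. We wouldn't yet name a substrate.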